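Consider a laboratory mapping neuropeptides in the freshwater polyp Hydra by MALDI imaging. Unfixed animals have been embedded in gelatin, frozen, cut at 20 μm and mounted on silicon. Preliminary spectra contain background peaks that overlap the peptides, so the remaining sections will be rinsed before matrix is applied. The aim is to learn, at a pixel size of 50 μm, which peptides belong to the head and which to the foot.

An ion image is only as faithful as the section beneath it. Evaporating rinse liquid exerts a capillary pressure near 2γ/r, where γ is surface tension and r is pore radius. This can crack delicate tissue under nitrogen or in a desiccator alike. Supercritical drying avoids the stress by eliminating the liquid surface.

Rinse for 10 s in ice-cold 150 mM ammonium acetate, then for 30 s in pure isopropanol. Transfer the section, still wet, into isopropanol in a critical point dryer. Admit bone-dry liquid CO₂ slowly and purge for 4 min, or longer if solvent remains. Hold above 1200 psi and 31 °C for 4 min, bleed slowly to 550 psi while warm, and vent. Sublime α-cyano-4-hydroxycinnamic acid to 0.2 mg/cm², then humidify over 1 ml of 5% acetic acid at 85 °C for 225 s.

The evidence is qualitative and confined to planarians. For Hydra, compare drying methods on adjacent sections, scoring cracks, peptide intensity and signal outside the tissue. If ordinary drying preserves the anatomy, use it.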